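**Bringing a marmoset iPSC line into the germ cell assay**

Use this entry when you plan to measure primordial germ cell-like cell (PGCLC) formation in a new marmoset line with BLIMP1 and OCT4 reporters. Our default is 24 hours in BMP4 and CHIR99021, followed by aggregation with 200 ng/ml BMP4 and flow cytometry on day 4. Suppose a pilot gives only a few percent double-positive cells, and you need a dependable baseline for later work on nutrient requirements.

1. Divide one preinduced batch among zero, intermediate and 200 ng/ml aggregate BMP4. In some stem cells preinduced this way, additional BMP4 suppresses PGCLC formation, so the default dose could make a capable line look weak. Whether marmoset cells respond like this needs testing.
2. Hold everything else constant, including WNT inhibition, so that differences reflect BMP4 alone.
3. Gate BLIMP1 on undifferentiated cells and OCT4 on reporter-free cells. Never use the BMP4-free aggregates as the negative control, because they could contain the most PGCLCs.
4. Record the day 4 double-positive fraction and multiply it by live cells per aggregate. This shows whether a richer aggregate also supplies more PGCLCs.
5. Stain the best population for SOX17, TFAP2C and OCT4, since fluorescence alone does not prove identity.
6. If every dose fails, rework preinduction and WNT inhibition, as changing aggregate BMP4 has not been enough.
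7. Otherwise, let the comparison set the baseline. Keep added BMP4 at whichever dose wins, or, if zero wins, repeat the result and adopt it.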